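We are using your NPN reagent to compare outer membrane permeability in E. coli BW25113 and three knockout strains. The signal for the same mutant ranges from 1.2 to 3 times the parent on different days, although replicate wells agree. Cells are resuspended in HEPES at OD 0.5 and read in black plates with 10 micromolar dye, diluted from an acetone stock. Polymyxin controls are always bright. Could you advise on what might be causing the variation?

The likeliest cause is variation in the cells' energy state. E. coli pumps out NPN, so the signal can rise as cells starve in HEPES. To check, test parent and mutant 0, 30 and 60 minutes after resuspension, with and without 5 mM glucose.

- If the ratio drifts, include glucose and fix the interval before reading. To measure permeability independently of efflux, use CCCP instead, starting around 10 micromolar.
- If it holds, standardize growth phase by harvesting every strain at OD 0.5. Wash at room temperature, since chilling can damage the membrane.
- If the parent reads near background, small shifts will exaggerate ratios. Subtract dye and cell backgrounds, then express each strain relative to its own polymyxin maximum.

Your bright controls suggest the dye is sound, but use tightly capped aliquots because acetone evaporates.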